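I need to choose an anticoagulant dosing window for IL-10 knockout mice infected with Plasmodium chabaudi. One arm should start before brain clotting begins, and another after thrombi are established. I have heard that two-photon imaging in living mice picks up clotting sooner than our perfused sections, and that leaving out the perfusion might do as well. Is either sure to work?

For live imaging, yes. In your model it shows flowing cortical coagula on day 3, when perfused sections are equivocal, and uninfected mice have none. A window chosen from histology could therefore put your first preventive dose after clotting has started.

Leaving out perfusion carries no such assurance. Nobody has shown that flushing is what loses these coagula, and thin sections might miss brief events however you fix them.

Run a timing cohort without heparin or your test drug, with infected and uninfected knockouts on days 1, 2 and 3. Give each mouse 100 µL of Alexa 488 fibrinogen at 1.5 mg/mL intravenously, 48 and 24 hours before its session. Anaesthetise it, thin the skull, and collect stacks at 4–6 sites plus recordings of 15–45 minutes. The first day with an excess of coagula marks onset in the superficial cortex.

Start the preventive arm ahead of that day. Start the late arm on day 7, when many thrombi are stationary and your usual sections can confirm them.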